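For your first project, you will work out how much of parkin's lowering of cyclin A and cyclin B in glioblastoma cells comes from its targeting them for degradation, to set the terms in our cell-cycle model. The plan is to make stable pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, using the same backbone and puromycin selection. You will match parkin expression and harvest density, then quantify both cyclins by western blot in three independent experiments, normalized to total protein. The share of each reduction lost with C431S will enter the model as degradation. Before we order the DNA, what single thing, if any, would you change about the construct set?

The calculation assumes that C431S removes cyclin targeting while preserving every other way parkin lowers cyclins. The shared backbone and puromycin selection control for vector and drug effects, while matched expression and density address dose and contact inhibition. C431S can trap ubiquitin as an oxyester, so it is not entirely inert. C431A would avoid that, but either substitution abolishes ubiquitin transfer to all of parkin's substrates.

That breadth matters because parkin's ligase activity also affects mitochondrial turnover, growth signaling and G1 regulators. If wild-type parkin lengthens G1, fewer cells will be transcribing cyclins A and B, and more will be destroying them through APC/C. For illustration, a fall in the S/G2/M fraction from 40% to 20% could roughly halve both blot signals without parkin touching either protein. C431S could reverse that completely, and the model would wrongly record 100% degradation. Parkin also has reported transcriptional activity, which the mutant cannot be assumed to preserve exactly. Replication and total-protein normalization would resolve neither ambiguity.

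Another ligase-dead allele would share the main problem, so the set needs a readout of cyclin turnover. A fluorescent cyclin fusion, expressed with a separate reference fluorophore from one constitutive transcript, provides this because the ratio cancels transcriptional effects. Extra cyclin can itself disturb the cycle, so expression must be low, and ratios must be compared within matched cell-cycle phases to keep ordinary APC/C activity from being credited to parkin.

As designed, the experiment carries a serious risk of counting indirect effects as degradation. The one change is to add such a stability reporter for each cyclin across the three pools, and to derive the degradation terms from phase-matched turnover. The share lost with C431S should be read only as the ligase-dependent share.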